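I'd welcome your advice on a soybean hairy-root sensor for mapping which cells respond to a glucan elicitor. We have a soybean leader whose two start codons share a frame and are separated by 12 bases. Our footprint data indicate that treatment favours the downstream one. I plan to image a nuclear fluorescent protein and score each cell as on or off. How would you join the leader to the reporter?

The usual fusion puts the reporter at the second start and simply frameshifts the first, but ribosomes scanning past the first can make resting cells score positive. Instead, keep the entire leader and combine three edits: a strong Kozak context before the first start, 15 added nucleotides between the starts, and one frameshifting base. Your gap becomes 28. Context or spacer alone may leave background, while induction can tolerate both, even without native downstream sequence. Only one leader backs this design, so check mock and glucan-treated roots by immunoblot before scoring cells.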